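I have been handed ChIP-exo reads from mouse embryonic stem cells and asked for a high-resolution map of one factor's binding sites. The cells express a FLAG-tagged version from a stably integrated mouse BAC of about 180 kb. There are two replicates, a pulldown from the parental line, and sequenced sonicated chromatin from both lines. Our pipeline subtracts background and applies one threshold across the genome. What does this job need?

First I need the clone's end coordinates, because its reads will map to the native locus wherever it integrated. Exonuclease trimming sharpens peaks, but leftover background should still scale with copy number. With c times the DNA, subtraction leaves c × (signal − background), so weak bumps may pass our threshold. The parental cells lack the extra DNA, and both replicates share it.

So I will withhold every call in the whole 180 kb, however convincing. To gauge the crowding, I will compare their count with total peaks × clone length / mappable genome size, and with equally long windows on either side.

Next I will learn the motif from the other peaks. A withheld call returns only with separate support, such as a strong match at a clear summit, provided random windows of that size in the interval seldom match. The rest stay unresolved, even at the factor's own gene.

Copy number is the likely explanation, but it is unproven, and I could lose real sites without motifs. My map will therefore list the interval and each decision.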